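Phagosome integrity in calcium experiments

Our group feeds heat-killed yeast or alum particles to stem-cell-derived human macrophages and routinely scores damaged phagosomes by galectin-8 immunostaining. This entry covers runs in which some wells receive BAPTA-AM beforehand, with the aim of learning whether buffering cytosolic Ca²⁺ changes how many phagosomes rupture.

Use galectin-3 to compare damage in these runs.

1. Co-stain both galectins. Galectin-8 recruitment can require escaping Ca²⁺, so BAPTA-AM may hide ruptures that galectin-3 still labels.
2. Outline each channel separately, so that galectin-8-negative ruptures count.
3. Compare galectin-3-positive phagosomes per cell after subtracting matched particle-free controls, because baselines may differ.
4. Record galectin-8 as its own response. Its Ca²⁺ dependence is unproven with these particles, and selective loss would flag it.
5. Check apparent protection and small lesions by preloaded dextran release, because galectin-3 mainly detects extensive damage.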